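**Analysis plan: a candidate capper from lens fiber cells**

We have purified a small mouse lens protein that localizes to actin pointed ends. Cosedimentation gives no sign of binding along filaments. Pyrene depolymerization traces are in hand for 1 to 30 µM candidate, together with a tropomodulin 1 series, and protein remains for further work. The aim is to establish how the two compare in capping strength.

A ranking from these traces alone could label a potent growth blocker as weak. Stopping addition can take over a hundredfold less protein than slowing loss. Because that precedent rests on one family in vitro, we will measure both activities.

**Primary outcome.** We will titrate both proteins against elongation from 2 nM upward, widening the series until each midpoint is bracketed. Our existing range could be entirely saturating. Seeds (0.8 µM F-actin, 8 nM capping protein) will be incubated with protein before receiving 2 µM monomers (8% pyrene-labeled) in polymerization buffer.

**Fitting.** Growth rates will come from initial slopes and disassembly rates from single exponentials. Each set will be normalized to its own untreated control and fitted separately to r = 1 − A·c/(K + c), with concentration c, maximal inhibition A and midpoint K.

**Controls.** We will examine barbed-end growth by single-filament microscopy, monomer binding by sedimentation velocity, and nucleation at high doses.

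**Reporting.** We will give two rankings, using apparent dissociation constants for growth and half-maximal inhibitory concentrations for loss. Claims about true affinity will await direct binding measurements.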